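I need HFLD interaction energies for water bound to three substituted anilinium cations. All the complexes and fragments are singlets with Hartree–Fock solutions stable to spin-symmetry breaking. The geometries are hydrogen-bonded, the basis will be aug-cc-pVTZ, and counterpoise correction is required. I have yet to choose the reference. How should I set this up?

This method has one step that demands restricted orbitals, and letting such a demand govern the other steps can cost accuracy. With aromatic radical cations and water it does, so there the reference energy should normally be unrestricted, with restricted orbitals kept for dispersion. Spin polarization may be the reason.

For that choice to matter, though, the restricted and unrestricted solutions have to differ. My cations are closed shells with stable restricted solutions, as are their complexes, so an unrestricted calculation would return the same determinant and energy. I'll run ordinary restricted Hartree–Fock on each species, form the counterpoise-corrected interaction energy, and add the dispersion computed from those same orbitals.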